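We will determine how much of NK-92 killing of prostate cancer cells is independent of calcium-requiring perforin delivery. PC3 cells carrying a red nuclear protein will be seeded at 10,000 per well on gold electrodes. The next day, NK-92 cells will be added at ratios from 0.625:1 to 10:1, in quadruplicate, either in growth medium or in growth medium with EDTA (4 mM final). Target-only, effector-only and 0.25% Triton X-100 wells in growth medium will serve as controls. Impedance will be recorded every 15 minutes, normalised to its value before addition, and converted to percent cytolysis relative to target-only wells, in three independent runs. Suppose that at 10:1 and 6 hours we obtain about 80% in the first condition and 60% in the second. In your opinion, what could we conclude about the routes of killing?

Impedance measures attached, spread cells, so it tracks killing only when death is what makes them let go. Here, 4 mM EDTA exceeds the medium's roughly 1–2 mM of calcium plus magnesium and will round up and detach living PC3 well within six hours. Against targets in ordinary medium, that scores as cytolysis. The 60% could arise without any killing, so it does not establish a perforin-independent route. The 80% supports overall killing only.

Repeat with magnesium-supplemented EGTA, which better preserves integrin adhesion, or inhibit the perforin route by pretreating NK-92 with concanamycin A. Include target-only wells for each treatment, and confirm death by imaging red nuclei with a viability dye.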